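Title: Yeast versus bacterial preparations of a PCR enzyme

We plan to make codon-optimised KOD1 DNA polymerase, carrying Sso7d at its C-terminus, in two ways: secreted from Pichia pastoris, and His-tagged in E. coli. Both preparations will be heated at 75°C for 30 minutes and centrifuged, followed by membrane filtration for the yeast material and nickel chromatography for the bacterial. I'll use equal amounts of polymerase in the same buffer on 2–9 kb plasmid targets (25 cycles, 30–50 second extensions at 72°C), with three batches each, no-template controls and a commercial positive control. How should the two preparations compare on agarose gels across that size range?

Following the polymerase from the moment it folds, I first ask whether Sso7d gets in its way. Sso7d is a small, independently folding, thermostable domain, and the C-terminus of this type of polymerase tolerates it well. It should help the enzyme hold DNA without blocking the active site. Any modest penalty would also be shared by both preparations.

Their histories then diverge. The bacterial enzyme folds in the cytoplasm, while the yeast enzyme passes through the secretory pathway and waits for days in culture medium. It could acquire glycans or be clipped by proteases along the way. To change the gel, though, glycans would have to obstruct a working surface, or clipping would have to remove Sso7d from much of the population. Neither is my default expectation for these tightly folded domains, and the oxidising secretory compartment should suit KOD's disulfides. The protein gel used to match polymerase amounts would reveal extensive modification or cleavage.

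Next, both spend 30 minutes at 75°C, which is comfortable for KOD and Sso7d but denatures many host proteins, including most nucleases and proteases. After filtration or nickel chromatography and dilution into the same buffer, both should enter the PCR folded and active.

There the enzyme has to beat the clock. Copying 9 kb in 50 seconds takes about 180 nucleotides per second, compared with roughly 100–130 for unfused KOD. That is demanding, but Sso7d reduces time lost to dissociation, synthesis also occurs during annealing and ramping, and plasmids are easy templates. Any shortfall should affect both preparations alike.

I expect the two preparations to give bands of the correct sizes and broadly similar intensity across 2–9 kb, with empty no-template lanes. The longest products may be fainter for both, especially at 30 seconds, so I would use 50 seconds for those targets.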